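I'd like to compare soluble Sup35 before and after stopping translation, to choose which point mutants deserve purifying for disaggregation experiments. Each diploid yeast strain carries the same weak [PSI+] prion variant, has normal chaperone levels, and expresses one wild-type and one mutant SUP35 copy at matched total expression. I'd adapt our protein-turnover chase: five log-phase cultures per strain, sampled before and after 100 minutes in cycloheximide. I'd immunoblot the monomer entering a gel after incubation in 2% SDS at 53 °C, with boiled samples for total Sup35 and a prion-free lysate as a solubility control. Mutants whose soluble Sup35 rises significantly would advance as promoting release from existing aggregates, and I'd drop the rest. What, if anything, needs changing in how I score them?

With translation stopped, new synthesis cannot explain a rise in monomer, and the boiled samples will reveal appreciable degradation. Your prion-free lysate checks monomer recovery at 53 °C, while matched expression and a shared variant remove two obvious differences between strains. A rise in the soluble fraction would therefore be reasonable evidence of net release.

Dropping the rest assumes something more, namely that soluble Sup35 would stay level unless release increased. But aggregates keep capturing monomer in cycloheximide, so you are measuring release minus capture. In a growing culture that stably maintains the prion, aggregate mass must double every generation, which means capture exceeds release and synthesis makes up the difference. When you remove synthesis, soluble Sup35 should initially fall. A weak variant has a sizeable soluble pool to lose, and 100 minutes is about a generation, long enough for that loss to matter.

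Suppose, for illustration, that the soluble fraction falls from 20% to 8% with wild-type protein alone. A mutant that holds it at 20% could be releasing considerably more, yet your rule would discard it. Five replicates cannot fix that, and the prion-free control has no aggregates with which to show the expected decline.

Would a smaller decline prove faster release? It would not, because slower capture could produce the same result, and strains may start with different soluble pools. That ambiguity is tolerable here, since your purified disaggregation experiments can test release directly, whereas a discarded mutant never gets tested.

I would keep the chase but change the reference. Run a diploid with two wild-type copies, the same weak variant and matched total expression alongside the mutants. Score each culture's change in soluble over total Sup35, report its starting value, and advance mutants whose change is significantly more positive than the wild-type change, even if they stay flat or fall. Give priority to outright rises, and treat the others that pass as candidates for either increased release or reduced capture.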